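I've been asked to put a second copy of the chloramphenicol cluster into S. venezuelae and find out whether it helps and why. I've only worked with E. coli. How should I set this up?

I'd integrate the extra copy at the phiC31 site by conjugation from E. coli, then compare it with an empty vector control.

1. Check that your parent makes detectable chloramphenicol, since wild type often makes very little.
2. Get your parent's whole cluster, including its activator and exporters, on a BAC or cosmid carrying oriT, the integrase and apramycin resistance.
3. Transform ET12567/pUZ8002, a nonmethylating donor. Grow to OD600 0.4 to 0.6, wash off the antibiotics, mix with about 10^8 spores and plate on SFM with 10 mM MgCl2 at 30 °C.
4. After 16 to 20 hours, overlay each plate with 1 mL of water containing 1.25 mg apramycin and 0.5 mg nalidixic acid to kill the donor.
5. Restreak three or four independent exconjugants, confirm the integration junctions by PCR and copy number by qPCR, and freeze spores in 20% glycerol. Internal cluster PCRs would also detect the native copy.
6. Grow them alongside parent and empty vector in triplicate baffled flasks without antibiotic. Sample daily for four days for HPLC at about 278 nm and dry weight, as OD is unreliable for mycelium.
7. Measure two biosynthetic transcripts by RT-qPCR against hrdB.

If transcripts and yield per biomass both rise, the cause could be dosage or the copy's new chromosomal position. Relocation alone seems to help only some strains, so test yours: delete the native cluster, confirm production stops, and integrate one copy of the same construct. A titre matching the empty vector control supports dosage, one matching the two-copy strain points to position, and an intermediate one suggests both.

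Unchanged transcripts suggest regulation, so overexpress the activator cmlR. More transcript without more product suggests precursor supply, so try feeding shikimate.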